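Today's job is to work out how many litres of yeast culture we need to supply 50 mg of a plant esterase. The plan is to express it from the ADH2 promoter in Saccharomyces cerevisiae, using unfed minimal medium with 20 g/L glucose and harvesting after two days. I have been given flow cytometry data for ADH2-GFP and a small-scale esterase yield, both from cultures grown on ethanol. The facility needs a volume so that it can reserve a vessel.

Dividing 50 mg by that yield could leave us badly short. ADH2 is strong during growth on ethanol, but can be tens of times weaker after a minimal glucose batch exhausts its sugar. I must settle the promoter before the volume.

For two days I favour SSA1, which climbs through the diauxic shift and peaks around our harvest. HXT7 peaks about a day earlier.

I will integrate GFP fusions of these three and TEF1 at one locus with one terminator, then follow them in buffered production medium. Samples will span early growth to harvest, four hours apart around the shift, which I will locate by assaying glucose and ethanol. Fresh cytometry means give scatter-corrected fluorescence, N = FL / sqrt(FSC × SSC). The percentage above a parallel GFP-free strain is 100 × (N / Nref − 1).

The two promoters that best combine a quiet start with high late output will get the esterase gene. SSA1 is stress-responsive and has only limited reporter support, so I will check leakage, growth and titre. The volume to reserve is 50 mg divided by the recoverable mg/L from those batches.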